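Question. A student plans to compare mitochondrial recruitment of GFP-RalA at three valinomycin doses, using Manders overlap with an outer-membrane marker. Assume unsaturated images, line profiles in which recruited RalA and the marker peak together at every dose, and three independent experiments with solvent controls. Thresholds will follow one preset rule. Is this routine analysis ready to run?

Model answer. Overlap registers a recruited protein only if it also shares pixels with its target, and such added conditions can conceal true positives. In BioID, for example, a protein can lie right beside the labelling enzyme yet stay faint because it accepts the biotin label poorly.

For overlap to fail in that way, the recruited signal must be displaced from the marker. This happens after CCCP, when Ral tends to form puncta beside mitochondria and its recruitment is underestimated.

The student, however, uses only valinomycin, after which Ral tends to ring mitochondria, and the peaks coincide at every dose. The recruited protein thus lies where the coefficient counts it. The plan is ready: apply the preset thresholds, calculate Manders overlap, and compare doses using the means of the independent experiments.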